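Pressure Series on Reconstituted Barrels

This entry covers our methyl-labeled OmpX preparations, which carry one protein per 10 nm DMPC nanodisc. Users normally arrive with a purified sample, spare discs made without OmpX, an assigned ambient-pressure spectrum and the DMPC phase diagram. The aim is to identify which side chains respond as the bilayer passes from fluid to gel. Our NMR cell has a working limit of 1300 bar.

1. Include the protein when predicting the transition. Use midpoint ≈ 60 bar/°C × (T − 25 °C) + offset, starting with an offset of 600–650 bar. One barrel disturbs enough of a disc's lipid to mimic about 10 °C of warming, so the uncorrected diagram predicts gelation far too early.

2. Set the temperature to 25–26 °C. This puts the expected midpoint about halfway to our limit, with loaded discs still fluid at the start. Choosing 35 °C for safety would move it to roughly 1250 bar and leave almost no gel range. The estimate is unsupported outside 25–35 °C.

3. Acquire one-dimensional proton spectra of both disc preparations at 100 bar intervals, after 15 minutes at each pressure. Plot acyl-chain intensity, find the two sigmoidal inflections and subtract the empty value from the loaded one. The default offset has a narrow basis, and loading or hydrophobic mismatch could alter its size or direction.

4. Adjust the temperature if no inflection appears. Persistently strong signals suggest lipid that never gelled, so cool it. Initially weak signals suggest lipid that is already ordered, so warm it.

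5. Repeat a few degrees warmer, and again with a low-melting unsaturated analog. True gelation shifts to higher pressure in the first control and disappears in the second. These checks matter because intensity can fall smoothly without any phase change.

6. Take all phase labels from the OmpX-containing sample. Between the two midpoints it is still mostly fluid, although the empty discs have mostly gelled.

7. Above its transition, report that the outer lipids have gelled and those beside the protein are probably fluid-like. Scaffold-free bilayer simulations indicate two persistently disordered shells, but our lipid spectra cannot resolve them.

8. Compare methyl changes with the loaded-disc curve, and search for new peaks before blaming relaxation. Gelation may broaden outward-facing methyls, whereas buried ones may lose intensity to a second state in slow exchange.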